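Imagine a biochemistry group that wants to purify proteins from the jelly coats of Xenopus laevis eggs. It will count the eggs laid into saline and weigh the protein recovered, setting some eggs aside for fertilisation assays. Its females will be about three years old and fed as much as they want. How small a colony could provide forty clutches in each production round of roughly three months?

One ovulation does not use up a female's ability to lay. Stimulate a rested frog again after a week and you get approximately the same number of eggs. We can guess that this is because oocytes of all stages share the ovary, but the schedule does not depend on that explanation.

So the obvious answer, forty frogs, is about twice what you need. With the necessary ethical permission, take twenty, inject 500 U hCG, do so again seven days later, and leave them for three months. Each animal has two procedures, and corticosterone climbs higher after the second before settling by the following round.

Now, equal numbers need not mean equal material. Cleavage in the later clutch runs at around two-thirds of the earlier rate, and we cannot yet pin that on the second injection. Put rested females alongside over several sessions, compare jelly protein recovery, and test cleavage with the same sperm. If the assays lack embryos, try inseminating half as many again. Plan for about twenty frogs, and adjust to your measured recovery.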